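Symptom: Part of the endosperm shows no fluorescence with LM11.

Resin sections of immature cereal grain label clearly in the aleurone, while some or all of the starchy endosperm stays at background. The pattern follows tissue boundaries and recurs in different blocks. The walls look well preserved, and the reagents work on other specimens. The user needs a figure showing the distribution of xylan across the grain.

The usual first move is to digest with arabinofuranosidase and accept the brighter picture. This can leave whole layers falsely negative. In differentiated oat endosperm, the enzyme enhances the aleurone and faintly exposes the lobes, yet three or four subaleurone layers need NaOH before they label strongly. Acetylation is the suspected barrier, and longer digestion with this enzyme will not remove it.

Remedy: Include alkali before interpreting any blank area.

1. Pretreat with urea (2 M, 30 minutes) to swell the walls, and flush well with PBS.
2. Cover the sections with NaOH, beginning at 0.1 M for 30–60 minutes at room temperature. Test several concentrations and times. Select the lowest exposure that brings labeling to a plateau, and reduce it if sections lift or break.
3. Keep adjacent sections for buffer and arabinofuranosidase comparisons. Consider lichenase too, as mixed-linkage glucan can hinder binding.
4. Rinse with PBS until the pH is neutral, for instance with three five-minute changes.
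5. Block with BSA (1% in PBS, 30 minutes).
6. Leave LM11 in blocking buffer on the slides for a minimum of one hour at room temperature, then at 4 °C overnight. Wash and add the secondary antibody.
7. Capture all treatments with the same settings and check them region by region. Prepare the distribution figure from the NaOH slides.

Verification: On unmasked material, signal should vanish both after xylanase and when the antibody is preabsorbed with wheat arabinoxylan. Weak maternal tissues, or sparse labeling where chemistry shows plentiful xylan, suggest that masking persists.

Cautions: This advice derives from qualitative observations of oat, so run the comparison for every cereal and age. Intensity does not report xylan content. Recovery does not prove acetylation, because alkali also loosens walls and cleaves ferulate esters. Skip NaOH for antibodies whose epitopes require esters, such as those against feruloylated xylan or methylesterified pectin.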